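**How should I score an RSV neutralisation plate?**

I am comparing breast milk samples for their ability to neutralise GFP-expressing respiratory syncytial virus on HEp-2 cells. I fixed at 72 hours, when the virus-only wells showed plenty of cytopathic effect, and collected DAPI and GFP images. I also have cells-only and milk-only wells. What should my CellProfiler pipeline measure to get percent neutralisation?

**Best answer**

Most people would start by thresholding GFP and counting the nuclei inside it. That assumes infected cells stay green. RSV fuses and eventually kills HEp-2 cells, and a dying syncytium may lose GFP while still attached. Its nuclei would then count as uninfected. This would probably affect your virus-only wells most, making the milk look less protective.

The evidence for this loss comes from mouse hepatitis virus in L929 cells, so check whether it happens in yours by finding syncytia without using GFP.

1. Identify nuclei in DAPI, and make sure oversized clumps are kept.
2. Make a GFP mask, setting the threshold from cells-only wells.
3. Run SplitOrMergeObjects on the nuclei to join close neighbours, then keep clusters above a minimum area or nuclear count. Spend your effort here. The settings should catch syncytia you have marked by hand, including dark ones, and almost nothing in equally crowded uninfected wells.
4. Overlay the masks and record the share of syncytia without GFP in each condition. If these are rare, clustering adds little.
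5. Export nuclei, GFP area, syncytium count and cluster area, divided by imaged area. Cluster area matters because merging reduces counts.
6. Score the fraction of nuclei that are green or clustered, with no double counting, and check it against your images. Substitute DAPI area everywhere if clumps will not split.
7. For each infection measure, calculate 100 × (virus-only − sample)/(virus-only − cells-only), using that plate's control means.

A known neutralising antibody should lower GFP and syncytia while preserving cells. Dim wells full of syncytia suggest advanced infection or quenching, whereas dim, sparse wells suggest toxicity or detachment. Your milk-only wells will show whether milk itself causes clumping.

No mask recovers detached cells. Before the next batch, follow GFP, brightfield and Annexin V over time, and fix at or just before peak fluorescence.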